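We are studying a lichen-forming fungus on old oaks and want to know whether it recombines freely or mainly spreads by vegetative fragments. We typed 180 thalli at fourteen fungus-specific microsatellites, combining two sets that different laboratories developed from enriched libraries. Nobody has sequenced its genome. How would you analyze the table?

Two sets developed without a genome could include the same locus under different names. Even one panel can do this: in *Lecanosticta acicola*, MD11 lies within MD1 and MD6 overlaps MD10, so ten markers give at most eight independent loci. Shared inheritance then raises the standardized index of association, r̄d, without any vegetative spread. Among fourteen equally variable markers, each perfectly redundant pair should add roughly 1/91, or 0.01.

1. Clone-correct provisionally, run poppr's `pair.ia`, and cross-tabulate alleles. Look for outstanding pairs, especially those with a constant size difference, which suggests one repeat measured twice.
2. Go back to all thalli and retain the more cleanly scored marker of each suspect pair.
3. Reassign genotypes, make sure the accumulation curve levels off, and clone-correct afresh.
4. Run `ia` with 999 permutations on full and corrected data, relying mainly on the corrected set. Repeat using the other partners.

Without positions you cannot prove linkage, so present the removals as a sensitivity analysis. If association remains, consider mixed lineages before crediting it to fragments.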